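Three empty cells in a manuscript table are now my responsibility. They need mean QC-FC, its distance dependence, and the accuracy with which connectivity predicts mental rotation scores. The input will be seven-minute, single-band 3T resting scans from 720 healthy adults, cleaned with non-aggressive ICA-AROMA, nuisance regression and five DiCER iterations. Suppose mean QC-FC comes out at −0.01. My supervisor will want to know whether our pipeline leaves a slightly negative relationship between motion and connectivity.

A quick answer would treat that minus sign as a property of the pipeline, when the same scans could give a plus sign tomorrow. In this kind of data, ICA-AROMA converges on different components from different starting points, and all three of my numbers change with them. Having 720 people does not cancel that out. DiCER widens the spread, and five iterations can roughly double the range of mean QC-FC and reverse its sign.

I could fix the seed, but I would only be preserving one arbitrary solution. What I need is a set of complete analyses.

First I will settle the preprocessing, the exclusion list and the cross-validation folds, and leave them alone. Then I will launch ICA-AROMA about ten times for the whole cohort, each with different random starts. Every run gets its own directory and its own nuisance regression, DiCER, filtering and connectivity matrices. Keeping the runs apart to the very end is the essential part, because I want the spread in the numbers we publish.

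Within each run, I will correlate every edge with mean framewise displacement across participants. Averaging those correlations gives mean QC-FC, and correlating them with the distances between regions gives distance dependence. I will also fit and score the mental rotation model afresh.

Why DiCER widens things is unsettled: it might enlarge ICA's differences or contribute its own. My design captures either. I will also feed one saved ICA-AROMA output to DiCER twice. Identical outputs would point to ICA, while different ones would mean repeating DiCER even in our ICA-free work.

I am requesting ten times the usual compute. Each cell will hold a mean with its minimum and maximum, and I will describe QC-FC as consistently negative only if its whole range lies below zero.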